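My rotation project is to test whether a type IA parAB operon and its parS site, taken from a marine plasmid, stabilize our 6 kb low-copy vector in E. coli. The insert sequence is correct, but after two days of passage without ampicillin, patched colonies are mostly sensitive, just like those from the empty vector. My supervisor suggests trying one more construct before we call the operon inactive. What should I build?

Build a version with lac operators around the cassette and lacIq on the same plasmid. Your present result could be a false negative, because ParB can spread outward from parS and silence the vector's maintenance genes, cancelling the benefit of partition.

Use one symmetric, high-affinity operator at each end. Enclose the promoter, the entire operon and parS, and leave all replication and selection functions outside. Do not skip lacIq just because your strain has chromosomal lacI. Without plentiful repressor on those operators, a functional cassette can still look dead. Keep lac inducers out of the medium.

Make the flanked construct without lacIq too, along with an empty vector matching each version. For three independent cultures apiece, plate without ampicillin at 0, 20 and 40 generations, then patch to find the resistant fraction. Check copy number by qPCR as well.

This design has not been widely validated, so those controls matter. An advantage over the empty vector that requires lacIq points to an active operon previously masked by spreading.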